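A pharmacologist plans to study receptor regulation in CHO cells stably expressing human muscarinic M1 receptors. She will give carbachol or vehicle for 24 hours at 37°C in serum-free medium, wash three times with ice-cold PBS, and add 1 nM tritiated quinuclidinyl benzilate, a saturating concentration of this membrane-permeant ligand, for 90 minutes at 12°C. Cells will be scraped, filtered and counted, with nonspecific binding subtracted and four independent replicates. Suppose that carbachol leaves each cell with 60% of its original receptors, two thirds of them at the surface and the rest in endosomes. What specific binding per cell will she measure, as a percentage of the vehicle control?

She will measure about 60% of the vehicle control. Quinuclidinyl benzilate crosses membranes, so at saturation it labels both the surface receptors (40% of the original number) and the endosomal ones (20%). A membrane-impermeant ligand such as N-methylscopolamine would see only the surface pool.

Leftover carbachol could lower the count only if enough remained to compete for the receptors. It is a charged, weakly binding agonist that dissociates quickly, and three washes dilute it by orders of magnitude. Any trace has little chance against a saturating antagonist with subnanomolar affinity over 90 minutes. The 40% fall in binding therefore reflects a real loss of receptors.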